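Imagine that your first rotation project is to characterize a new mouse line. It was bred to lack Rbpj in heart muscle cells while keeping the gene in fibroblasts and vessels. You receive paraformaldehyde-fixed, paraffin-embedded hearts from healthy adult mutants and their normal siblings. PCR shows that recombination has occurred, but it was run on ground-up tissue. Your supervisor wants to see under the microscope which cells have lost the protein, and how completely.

Your biggest decision comes when you open the antibody catalog. Two products labeled anti-RBPJ can answer different questions. The rat clone T6709 stains heart strongly when Notch is activated, as happens after infarction or pressure overload. In a quiet adult heart, it shows next to nothing, even though the protein is there. The molecular reason isn't established, but think about the consequence. Your normal siblings would look like mutants, and if you counted empty nuclei, you could claim excellent deletion in a mouse that had none. Don't expect amplification to rescue you.

So begin by choosing an antibody for total RBPJ, for example D10A4, the rabbit monoclonal from Cell Signaling. Save T6709 for questions about activation.

Next, you need to know whose nucleus you're looking at. Mark the muscle with an antibody from a different species, such as mouse anti-α-actinin, outline the cells with wheat germ agglutinin, and add DAPI.

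At the bench, dewax your sections, perform heat retrieval at pH 9, and block in 5% BSA. The primaries go on overnight at four degrees Celsius. Try the RBPJ antibody at 1:300, and dilute toward 1:2,000 if you use amplification. The following morning, give the secondaries an hour at room temperature. Keep whichever condition separates normal from mutant muscle nuclei most cleanly.

What should you see? The siblings should have obvious nuclear staining with a little in the cytoplasm. In the mutants, the neighboring non-muscle cells should still light up. Once both are true, find the positive fraction of muscle nuclei in each group, divide mutant by normal, and subtract from one. That is your estimate of protein loss.

Finally, laboratories don't all agree about these clones, and the comparison is qualitative. Test it yourself by trying both on adjacent normal sections, with an injured heart alongside to show that your T6709 works.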